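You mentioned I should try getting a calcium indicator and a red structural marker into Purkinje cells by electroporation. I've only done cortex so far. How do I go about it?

The main changes are to go earlier and target the fourth ventricle. In mice, Purkinje cells are born around E10.5 to E12.5. Aim for E11.5, or learn at E12.5, when embryos are easier to see.

Inject about 1 µl containing CAG-GCaMP at 1 to 2 µg/µl, CAG-tdTomato at 0.5 µg/µl and Fast Green. Using 3 mm paddles, place the positive electrode over the cerebellar primordium, at the ventricle's rostral edge. Start with five 50 ms pulses at 30 to 35 V, one per second. Backlighting the uterus helps considerably.

Practice with tdTomato alone and confirm targeting with calbindin at P14. If survival stays poor or GCaMP makes cells unhealthy, Cre-dependent AAVs in Pcp2-Cre mice are a good alternative.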